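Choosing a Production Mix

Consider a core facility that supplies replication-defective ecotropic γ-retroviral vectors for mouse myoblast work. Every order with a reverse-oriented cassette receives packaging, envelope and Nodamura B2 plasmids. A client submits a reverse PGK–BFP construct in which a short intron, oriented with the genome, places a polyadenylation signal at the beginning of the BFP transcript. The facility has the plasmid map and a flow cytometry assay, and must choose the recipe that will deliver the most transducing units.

This order should be prepared without B2. Reverse cassettes ordinarily lose titer because their transcripts anneal to the vector genome. B2 softens the response to the resulting duplex, whereas early polyadenylation keeps the duplex from forming and is the more effective remedy. The benefits do not add together. Once termination is working, B2 can impose a net loss, conceivably by occupying genome structures needed for packaging.

Because this rule rests on little evidence, a facility should establish the size of the effect locally. At least three matched pairs of preparations are made, with empty plasmid replacing B2 in one member of each. Titer per mL equals the fluorescent fraction multiplied by the number of cells seeded, divided by the inoculum in mL. Only wells less than 20% positive are used. Producer fluorescence is no guide, since the reporter is restored only after splicing and delivery.

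A persistently weak yield points toward rival splice sites around the packaging signal. In VSV-G preparations, intron-free progeny may also transduce the producers and renew duplex formation.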